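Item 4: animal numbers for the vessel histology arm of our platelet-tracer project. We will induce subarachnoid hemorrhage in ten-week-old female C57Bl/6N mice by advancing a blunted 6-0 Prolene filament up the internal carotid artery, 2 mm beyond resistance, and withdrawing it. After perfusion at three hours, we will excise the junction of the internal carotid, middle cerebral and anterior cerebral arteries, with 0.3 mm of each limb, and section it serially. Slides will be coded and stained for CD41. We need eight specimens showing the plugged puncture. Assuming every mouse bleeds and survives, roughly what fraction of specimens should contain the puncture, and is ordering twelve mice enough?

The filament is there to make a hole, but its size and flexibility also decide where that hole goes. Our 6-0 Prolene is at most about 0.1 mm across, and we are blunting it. The mice are C57Bl/6N, and their arteries set the course this thread must follow. Can it make every turn before the junction? Even blunted Prolene tends to run straight, so an earlier bend could stop it, and our extra 2 mm would then drive it through the wall there. We would feel resistance and get a hemorrhage, but discard the hole by keeping only 0.3 mm of carotid.

Nothing in our protocol tells us which site wins. It took dissection, rather than argument, to learn that in this strain the filament usually exits the proximal intracranial carotid, near a sharp bend just inside the skull. That knowledge rests on few animals, and the site probably shifts with strain or filament size.

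We should expect roughly one or two in ten of the planned specimens to contain the puncture, so twelve mice are very unlikely to give eight. We will instead section the entire intracranial carotid, cut flush with the carotid canal and including the junction. Before settling numbers, we will trace the filament, left in place, in a few freshly euthanized mice.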